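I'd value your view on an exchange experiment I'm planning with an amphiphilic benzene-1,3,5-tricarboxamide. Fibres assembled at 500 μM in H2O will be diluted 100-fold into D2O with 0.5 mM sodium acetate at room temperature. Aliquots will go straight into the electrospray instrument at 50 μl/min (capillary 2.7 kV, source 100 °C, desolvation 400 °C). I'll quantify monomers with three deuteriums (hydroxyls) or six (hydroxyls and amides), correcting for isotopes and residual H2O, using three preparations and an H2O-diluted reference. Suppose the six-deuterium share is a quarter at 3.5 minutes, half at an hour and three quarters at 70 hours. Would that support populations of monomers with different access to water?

Let's start with what the instrument sees, which is the mass of individual monomers. Hydroxyls exchange almost immediately, while amides exchange when water reaches them, so three extra mass units record exposure at some point before detection.

Could that exposure happen as fibres break up in the source? We would have roughly milliseconds in evaporatively cooled droplets, which is short for amide exchange in near-neutral solution. Every aliquot also gets the same spray, so an artefact should convert a similar fraction each time. Even if it supplied the entire first quarter, it could not explain the later rise. Residual H2O, at about 1%, is too small to mimic the protected population and is corrected for anyway.

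Now suppose all monomers were equivalent. We would see a single exponential. The three-deuterium share falls from 75% to 50% in about an hour, giving a half-life of roughly 1.6 hours. That would leave essentially nothing at 70 hours, yet we have 25%. Dilution to 5 μM might release some monomers early, but that would not explain this persistent tail.

So yes, we would have support for fast, slower and strongly protected populations. Access could mean water entering the fibre or monomers temporarily leaving it, and three time points won't establish how many distinct populations there are.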